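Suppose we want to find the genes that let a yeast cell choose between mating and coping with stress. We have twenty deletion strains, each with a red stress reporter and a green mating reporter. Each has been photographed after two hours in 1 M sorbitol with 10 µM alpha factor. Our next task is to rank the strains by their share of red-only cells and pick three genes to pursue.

That ranking could pick genes for survival when we wanted genes for signaling. Sorbitol with pheromone can kill about one cell in three, and a corpse can look red-only. So repeat the treatment with 0.75 M KCl, which usually kills only several percent. That guidance comes from a single background, and deletions may change it, so check every strain under both stimuli together. Add 0.01% methylene blue and count the blue share of several hundred cells. Identify the dead without using either reporter, record their frequency, and rank the strains on living cells alone.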